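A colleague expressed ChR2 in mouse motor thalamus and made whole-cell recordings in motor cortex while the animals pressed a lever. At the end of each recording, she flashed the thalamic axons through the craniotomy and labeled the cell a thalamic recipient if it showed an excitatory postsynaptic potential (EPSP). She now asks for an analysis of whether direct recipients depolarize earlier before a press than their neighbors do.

Her labels need checking first, because relayed input also produces EPSPs. In roughly 15 new cells, she should measure onset latencies with strong flashes, about 20 mW, then apply 1 mM tetrodotoxin alone to the surface. Once injected current cannot evoke spikes, she should flash again. Indirect EPSPs disappear, while direct ones persist without the 4-aminopyridine used in slices. The pre-drug latency that best separates these groups, probably near 5 ms, can then relabel her behavioral recordings, provided the groups barely overlap and those recordings used the same illumination.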